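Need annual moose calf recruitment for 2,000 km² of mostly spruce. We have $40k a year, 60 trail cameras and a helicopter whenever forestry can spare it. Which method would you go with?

I'd collar cows and check them for calves at heel each March, because collars let you find moose in spruce whenever the helicopter is free.

1. Build toward 30 to 40 collared cows over about three years, spread across the area. Allow roughly $2,500 to $4,000 each for GPS collar and capture, depending on who pays for flying.
2. Reserve about $10,000 annually for data fees and backup charter. A small plane is cheaper, though calves are harder to confirm.
3. Locate each cow in late winter, and revisit those with no calf or a poor view, since hidden calves bias recruitment low.
4. Run the cameras at randomly chosen grid sites for a second calf:cow index. Use lithium batteries, burst mode and mounts above peak snow depth.

With 35 cows, expect a 95% interval of roughly 15 calves per 100 cows either way. That catches very bad years, but trends will take several. Classifying uncollared cows along the way helps.

Cameras alone are the better choice if captures aren't feasible and a trend index will do. Keep sites and dates fixed, and bootstrap by site. A standard aerial composition survey wins only if you have enough burns or cutblocks to see moose, plus a helicopter you can book for fresh snow.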